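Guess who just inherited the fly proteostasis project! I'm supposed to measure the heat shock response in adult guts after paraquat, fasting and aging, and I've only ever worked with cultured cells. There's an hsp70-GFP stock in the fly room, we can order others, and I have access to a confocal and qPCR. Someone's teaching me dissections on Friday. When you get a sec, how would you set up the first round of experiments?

I'd start with gut qPCR for Hsp70, Hsp26 and Hsp83, normalized to RpL32 and a second reference, and use hsp70-GFP to locate the response. First, check both with an hour at 37°C, collecting RNA immediately and imaging after about four hours of recovery.

Use week-old mated females at 25°C, with three or four replicates of 10 to 15 midguts. Compare 24 hours of 5 to 10 mM paraquat in 5% sucrose against sucrose alone, and 24 hours on 1% agar against food. Add GstD1 to confirm the paraquat worked. In yeast, heat-responsive reporters can sometimes miss oxidative stress or starvation. That may not hold in flies, so check all four readouts with each stress and follow up any that responds reproducibly. Start aging flies now for 30 and 45 days, flipping every two days.

On Friday, practice removing the crop and tubules and getting guts quickly into cold TRIzol. Image GFP-negative controls too, because food and old guts autofluoresce.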